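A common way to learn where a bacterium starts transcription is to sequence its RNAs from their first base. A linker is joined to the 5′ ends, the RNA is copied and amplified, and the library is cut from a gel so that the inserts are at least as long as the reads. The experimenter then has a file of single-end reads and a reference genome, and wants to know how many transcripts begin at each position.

Most people first align the raw reads end-to-end. However, gels do not guarantee a minimum insert length, and about half the reads can run into the 3′ adapter and be rejected. Measure that fraction, trim the adapter without touching the 5′ end, and align. Shorten any remaining failures from the 3′ end, one base at a time, until they match exactly, stopping near 14–16 nt. Count first bases by strand and insert length, calling an insert short only if adapter follows it. Short and full-length inserts can come from different loci, so both discarding and pooling them can mislead.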